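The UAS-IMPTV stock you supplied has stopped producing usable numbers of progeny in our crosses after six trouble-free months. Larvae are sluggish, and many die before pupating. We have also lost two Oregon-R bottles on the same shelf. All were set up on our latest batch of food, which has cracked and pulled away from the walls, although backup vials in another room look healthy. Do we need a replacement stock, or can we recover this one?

You can very likely recover it from the healthy backups. Losing Oregon-R as well points away from the stock, and cracked food pulling from the walls has dried out, which can leave larvae sluggish and dying. The batch may be at fault, or the shelf may be too warm or dry.

Flip the backups onto a fresh batch now, keeping them in the other room and retaining the old vials. Expand for a generation, then reset your crosses, allowing about two weeks per generation at 25°C. To save affected cultures, move adults and surviving larvae to fresh food with a little yeast paste. A few drops of sterile water can tide over dry vials.

To separate food from location, set up Oregon-R on suspect and fresh food in both rooms, with a temperature and humidity logger on the shelf. Aim for 25°C and about 60% humidity, away from vents. Failure on the suspect food in both rooms means discarding that batch and checking its water and preservative amounts. Failure only on that shelf implicates the environment. Store new food bagged at 4°C.

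If larvae still die on good food in both rooms, check for mites or bacterial slime and restart from bleached embryos. You would only need a replacement if the backups fail too.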